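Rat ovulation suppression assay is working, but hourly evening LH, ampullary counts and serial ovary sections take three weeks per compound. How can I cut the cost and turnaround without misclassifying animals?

Make the ampullary egg count your screen, and reserve LH and histology for the animals and compounds that need explaining. Counts give a same-day answer, while serial sections are probably most of your delay.

Keep using rats with two consecutive four-day cycles, dose as usual, and count on the expected morning of estrus. A normal count settles that animal. For zero or low counts, flush the whole oviduct and inspect the ovaries for fresh ovulation points. Fix every ovary, but section only where these findings disagree, plus a few zeros per active compound to check for luteinized unruptured follicles.

Drop hourly LH from the screen. A single sample can miss a shifted surge, so run the full profile only on hits, or bank three or four evening samples if repeating the dosing would be expensive. The main remaining error is calling a delay a block, since a suppressed surge can return the next afternoon. Confirm hits with a group collected a day later.

Before switching, apply these rules to your existing data and see how many animals change category. Keeping a pool of staged rats and testing several compounds against shared vehicle and positive controls will save further time.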